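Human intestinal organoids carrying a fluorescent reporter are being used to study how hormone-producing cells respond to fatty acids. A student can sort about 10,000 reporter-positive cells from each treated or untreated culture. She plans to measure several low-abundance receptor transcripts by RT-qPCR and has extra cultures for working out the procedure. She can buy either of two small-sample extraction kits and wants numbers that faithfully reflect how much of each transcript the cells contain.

Question 1. Should she choose RNAqueous Micro, which includes DNase, or RNeasy Plus Micro, which uses a DNA-binding column?

Answer. She should begin with RNeasy Plus Micro. For small inputs, its gDNA Eliminator column is enough to take out nearly all genomic DNA. The DNase supplied with RNAqueous leaves more, and a further digest may still not clear it. That DNA can be mistaken for receptor transcript. Yields and integrity scores are similar, although RNAqueous may keep mRNA slightly more intact. The ranking comes from limited work in fish embryos and its cause is unknown, so it is only a starting choice for organoids.

Question 2. How can she find out how much DNA her own preparations contain?

Answer. She should sort her usual 10,000 cells straight into lysis buffer, keeping cell number below buffer volume divided by measured volume per cell. She makes about five extractions with DNA removal and five without, divides each eluate, and treats one portion with a heat-labile double-strand-specific DNase such as Heat&Run. She then tests 2 ng of each RNA by qPCR, omitting reverse transcription.

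Two targets are needed: a reference gene whose primers amplify genomic DNA, and a multicopy repeat such as Alu. The repeat is so plentiful that it stays detectable after the ordinary gene has dropped out. No-template controls are essential, because stray human DNA also gives Alu signal. Within one assay, the surviving fraction is approximately 2^(Cq untreated − Cq treated), so a seven-cycle delay would mean that just under 1% remains.

Question 3. When is the RNA ready to use?

Answer. A weak Alu signal above the blanks, with no gene signal, indicates trace DNA, and extra digestion is optional. Amplification of both calls for the extra digest and a retest. With RNAqueous, she should budget for that digest from the outset.

She should also assess yield and integrity by high-sensitivity capillary electrophoresis, looking for a score of at least 8. As the score chiefly reports on ribosomal RNA, she should measure both ends of a transcript in oligo-dT-primed cDNA. A Cq(5′) − Cq(3′) near one cycle or below is a reasonable, assay-dependent guide. Changing the tissue or input requires a fresh pilot, since a heavier load may saturate the column.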